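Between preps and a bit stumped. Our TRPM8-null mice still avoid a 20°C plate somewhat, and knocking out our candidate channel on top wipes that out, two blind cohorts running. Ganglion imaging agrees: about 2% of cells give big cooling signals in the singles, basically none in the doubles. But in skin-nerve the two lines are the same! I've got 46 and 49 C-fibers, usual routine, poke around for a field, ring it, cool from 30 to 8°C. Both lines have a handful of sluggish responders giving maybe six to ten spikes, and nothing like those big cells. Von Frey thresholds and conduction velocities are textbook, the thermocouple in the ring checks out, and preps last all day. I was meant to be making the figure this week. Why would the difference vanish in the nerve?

My best bet is that your search skips the fibers you want. Poking misses mechanically insensitive cold receptors, and rare mechanosensitive ones can slip through too. At 2%, even an unbiased sample of 46 would contain only about one, so textbook von Frey thresholds and velocities don't show that you sampled everything. Your sluggish responders are probably mechano-cold nociceptors that don't need either channel.

Add a separate cold search in both lines. Hold the skin at 33 to 35°C, since 30°C may obscure warm-threshold fibers, and increase flow for rewarming. Using filaments with one to five mechanical fields, pass a 1 cm³ ice cube slowly just above the corium, listening for immediate, brisk firing. Ring the spot, confirm a single unit, rewarm and ramp, leaving von Frey testing until last. Use electrical stimulation for conduction velocity. A wild-type practice prep will confirm that you can find brisk cold fibers.

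Compare the lines blind, starting with about five mice and at least 100 filaments each. Count positive filaments per filament screened, or ideally responders per electrically identified C-fiber, so that absence in the doubles means something. Small counts are only suggestive, so confirm with a blocker if available.

If none appear in the singles, those cells may supply other tissue. The plate tests plantar skin, so try the tibial prep if you're using saphenous, then retrograde labeling from the paw with imaging.

For this week's figure, show behavior and imaging, and label the existing recordings as mechanically located C-fibers. Use only those for percent responding, since ice favors strong responders.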